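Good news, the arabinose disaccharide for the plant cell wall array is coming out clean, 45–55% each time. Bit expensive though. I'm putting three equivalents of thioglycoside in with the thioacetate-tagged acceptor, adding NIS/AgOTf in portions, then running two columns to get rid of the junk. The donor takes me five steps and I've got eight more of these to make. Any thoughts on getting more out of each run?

My best bet is that the thioacetate is costing you yield. NIS/AgOTf can probably attack its sulfur as well as the donor's, consuming promoter and acceptor, which would explain the portions, the excess donor and the junk. Before making the other eight, stir a few milligrams of acceptor with the promoter under your usual conditions, without donor, and check it by TLC or LCMS.

If the acceptor degrades, there are three good fixes.

- I'd first preactivate your existing donor, so the sulfenyl promoter is spent before the tag arrives. Stir the donor alone in dry dichloromethane over sieves, cool to −78 °C, and add 3 equivalents of AgOTf, then 1.0 of p-toluenesulfenyl chloride, avoiding excess. Once TLC shows no donor, slowly add 0.9 equivalent of acceptor, warm to −20 °C over an hour, and quench with diisopropylethylamine.
- If the activated donor doesn't survive the wait, convert the thioglycoside to an imidate. Hydrolyze it with NBS in wet acetone, then treat it with trichloroacetonitrile and catalytic DBU. Couple 1.2 to 1.5 equivalents using 0.05 to 0.1 equivalent of TMSOTf in dry dichloromethane over sieves, starting near −40 °C, and quench with triethylamine. That adds two steps, but should leave the tag alone and may save a column. Arabinofuranosyl trichloroacetimidates can be fragile, so use them fresh or make the more stable N-phenyl trifluoroacetimidate.
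- Alternatively, keep the thioglycoside and add the sulfur last. Couple an acceptor with a chloroalkyl linker, using about 1.3 equivalents of donor, 1.5 of NIS and 0.1 to 0.2 of AgOTf, then displace the chloride with potassium thioacetate in DMF, warming if needed. This is better if the acceptors aren't made yet, or for 1,2-cis linkages, where changing donor or activation could upset your selectivity.

If the acceptor survives the test, look at what the junk is. Hemiacetal or 1,1-linked disaccharide points to water, so coevaporate both partners with toluene and use freshly activated sieves. Glycosyl succinimide suggests the donor is activating faster than the acceptor can trap it, so run more concentrated and add the donor slowly.

Try the change on about 25 mg of your known pair and check the anomeric ratio and the S-acetyl singlet near 2.3 ppm before committing the rest. Save any hemiacetal from your old column fractions too, because it is only one step from the imidate.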